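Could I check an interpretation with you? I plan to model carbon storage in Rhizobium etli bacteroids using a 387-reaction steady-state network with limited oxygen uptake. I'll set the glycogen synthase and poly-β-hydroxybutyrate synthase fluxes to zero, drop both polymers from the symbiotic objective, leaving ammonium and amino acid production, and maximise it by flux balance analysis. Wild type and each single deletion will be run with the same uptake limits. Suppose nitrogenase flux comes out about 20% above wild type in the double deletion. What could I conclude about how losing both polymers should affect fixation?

The obvious reading is that the polymers compete with nitrogenase for carbon, reductant and ATP, so losing both frees resources and raises fixation by about a fifth.

But how much of that did the method supply? Your wild type is obliged to make polymers alongside its nitrogen products. The mutant is released from that obligation, and the solver then puts everything it can into ammonium and amino acids. Provided the network can balance its reductant another way, an increase is close to guaranteed.

So the direction rests on real bacteroids redirecting those resources optimally, and I don't see grounds to assume they would. A fresh deletion mutant hasn't been selected to do so. It might simply take up less dicarboxylate or excrete the carbon. Poly-β-hydroxybutyrate also absorbs reductant when oxygen is scarce, so without it NADH could build up and inhibit the TCA cycle, an effect that stoichiometry alone won't capture. Fixation could then stay flat or fall. Your single deletions can't settle this, since they share the assumption.

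I'd rerun the double deletion with minimisation of metabolic adjustment, which keeps fluxes near wild type without rewarding fixation, and check nitrogenase flux variability. If the methods disagree, the predicted direction depends on how the mutant adapts.

What holds is that the network has room for about 20% more fixation under your objective and limits. Whether the double mutant actually fixes more needs measuring in nodules.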